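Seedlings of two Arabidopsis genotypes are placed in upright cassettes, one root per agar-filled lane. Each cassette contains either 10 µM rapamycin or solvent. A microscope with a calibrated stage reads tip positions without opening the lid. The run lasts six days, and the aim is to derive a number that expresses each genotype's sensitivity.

Let controls advance c(d) on day d, and treated roots R(d)c(d). The final ratio is ΣR(d)c(d) / Σc(d), a weighted average of daily responses. Rapamycin inhibition can end within two days, perhaps through precipitation, so later days contribute R ≈ 1 and mask sensitivity.

Therefore, record positions at loading and daily. Within each genotype, calculate R(d) = mean treated advance / mean solvent advance on day d. Compare genotypes over one shared interval before R rebounds. Fading is thinly documented, so confirm it from these ratios in your cassettes.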